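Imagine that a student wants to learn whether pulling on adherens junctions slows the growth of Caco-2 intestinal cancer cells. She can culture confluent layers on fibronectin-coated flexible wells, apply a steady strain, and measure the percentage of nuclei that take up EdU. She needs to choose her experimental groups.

**Why might stretched versus resting wells be insufficient?**
In confluent A431 cells, stretch alone leaves proliferation apparently unchanged, whereas stretch with focal adhesion kinase (FAK) inhibited produces a junction-dependent decline. Labs report differing results, so she should check for this masking in Caco-2.

**How should she check?**
She should run both mechanical conditions with vehicle and with FAK inhibitor, applied beforehand and throughout. A smaller stretched-to-resting EdU ratio under inhibition fits masking.

**What would tie a decline to junctions?**
Losing it after α-catenin knockdown would. She should compare control and α-catenin knockdowns under that same inhibition.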